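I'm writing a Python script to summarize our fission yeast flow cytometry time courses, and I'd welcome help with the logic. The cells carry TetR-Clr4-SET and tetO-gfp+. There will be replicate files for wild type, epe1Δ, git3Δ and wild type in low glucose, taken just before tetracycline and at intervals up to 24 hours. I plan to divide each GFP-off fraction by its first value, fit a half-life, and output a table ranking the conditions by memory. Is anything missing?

Put a comparison of the pre-tetracycline files ahead of any fitting. Both git3Δ and low glucose lower Epe1 and increase silencing at a native boundary, yet both weaken silencing of this reporter before release. Your division would set every curve to one and hide that difference, although the starting chromatin would remain unequal.

Have the script confirm matching cytometer settings, apply one size gate, and overlay each starting GFP distribution on that of wild type in normal glucose, replicate by replicate. Inspect the overlays and flag conditions that shift reproducibly toward higher GFP. Keep their raw curves, but omit them from the ranking. This includes low glucose even if its curve falls slowly, since those cells appear to grow more slowly and fewer divisions can resemble better memory.

You may wonder why the baseline weakens. The cause is unknown. Other targets of cAMP signaling may be responsible, though an artifact of the synthetic system remains possible. The script's decision is the same either way. Fit wild type and epe1Δ in normal medium as usual, and make each flagged row read "initial silencing defect; inheritance unresolved in this assay."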